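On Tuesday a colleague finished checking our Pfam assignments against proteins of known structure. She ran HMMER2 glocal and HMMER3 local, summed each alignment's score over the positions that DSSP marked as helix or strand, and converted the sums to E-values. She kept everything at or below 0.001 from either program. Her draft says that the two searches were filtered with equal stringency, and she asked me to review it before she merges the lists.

Equal cutoffs do not give equal stringency here. After fold-critical rescoring, HMMER3's reported wrong-superfamily hits tend to look more significant, and around half could survive 0.001.

She should return to the unfiltered tables and label hits to models outside each protein's superfamily as negatives. For each program, she should plot the fraction of its reported negatives passing against the cutoff, then read off the cutoff at the same target fraction. HMMER3's may be a hundredfold to a thousandfold stricter. That gap is only a guide, so she should verify both cutoffs on withheld superfamilies.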